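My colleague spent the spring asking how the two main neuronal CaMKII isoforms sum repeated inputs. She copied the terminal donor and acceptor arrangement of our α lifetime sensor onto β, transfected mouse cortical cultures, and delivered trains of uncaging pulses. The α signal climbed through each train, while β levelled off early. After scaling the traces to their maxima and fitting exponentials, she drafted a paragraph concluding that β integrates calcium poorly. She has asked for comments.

The conclusion needs evidence that both sensors form holoenzymes. CaMKII activity accumulates because subunits phosphorylate their neighbours and stay active between pulses. A poorly assembled sensor should therefore plateau early, and scaling to the maximum leaves that kinetic fault intact. The risk is specific here, since the layout that α tolerates appears to leave much of Green Camuiβ in smaller species. That evidence comes from lysate, and native neuronal subunits might provide some rescue.

She should first express each sensor and its singly tagged counterpart separately in HEK293 cells, then compare cleared lysates by fluorescence-detection size-exclusion chromatography. Intact complexes will elute near the reference. She should measure the area under later peaks and exclude cleavage on a denaturing gel. Imaging a β T287A mutant would also help, because an unchanged decay would suggest that her sensor already lacks sustained activity.

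If assembly is poor, she can alter linkers or add untagged subunits, confirm the repair on the column, and rerun the trains. Restored buildup would point to an artefact. For now, her paragraph should describe sensors and acknowledge assembly as a possible explanation.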